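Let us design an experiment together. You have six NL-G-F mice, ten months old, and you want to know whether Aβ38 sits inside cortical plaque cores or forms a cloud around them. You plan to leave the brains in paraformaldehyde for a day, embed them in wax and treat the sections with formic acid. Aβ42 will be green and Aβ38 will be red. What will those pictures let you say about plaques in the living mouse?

You will see a red cloud, and you will be tempted to call it biology. Yet fix the tissue in Bouin's or Davidson's and the plaques look compact. Green marks them either way. We do not know which picture is faithful, so don't simply pick the tidier one. Instead, give each mouse both treatments, with one hemisphere in paraformaldehyde and one in Bouin's, and keep processing and imaging identical. When the halves disagree, report a fixative-dependent halo, keep group comparisons within one fixative, and seek independent evidence before placing that cloud in a living brain.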